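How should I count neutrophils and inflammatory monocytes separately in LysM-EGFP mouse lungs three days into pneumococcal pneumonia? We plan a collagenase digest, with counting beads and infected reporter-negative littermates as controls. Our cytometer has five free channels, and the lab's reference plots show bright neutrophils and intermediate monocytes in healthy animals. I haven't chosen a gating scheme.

Most people would flag lung autofluorescence, but your reporter-negative littermates will show you that background.

Be more careful about borrowing those plots, which would let a single marker name cells in circumstances nobody surveyed. Other lineages and stages often turn out to share a marker. For example, Trpv1-Cre is used to target pain and temperature neurons, yet it also catches some position-sensing neurons of the back, which express the gene before birth.

Your unsurveyed cells are activated monocytes and freshly recruited neutrophils. Brightening of the former would exaggerate neutrophil numbers, while dimness in the latter would understate them.

In spleens with established Listeria infection, the two LysM-EGFP peaks largely merge. Pneumonia may do likewise, but needs its own check. Gate CD11b-positive cells, then take Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as monocytes. Overlay their EGFP histograms from healthy and day-three lungs, acquired at the same settings. The healthy pair should separate. Unless the infected pair does too, keep counting by antibodies.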